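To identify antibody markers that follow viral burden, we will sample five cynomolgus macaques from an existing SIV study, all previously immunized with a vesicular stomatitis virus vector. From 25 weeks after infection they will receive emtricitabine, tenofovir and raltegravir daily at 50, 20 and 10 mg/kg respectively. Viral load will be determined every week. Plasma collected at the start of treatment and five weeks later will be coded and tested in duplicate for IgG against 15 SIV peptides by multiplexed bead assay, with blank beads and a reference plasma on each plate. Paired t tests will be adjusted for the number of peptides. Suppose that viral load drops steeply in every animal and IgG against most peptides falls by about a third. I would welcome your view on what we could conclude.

Let's put the rates side by side. Plasma virus falls within days of treatment, while macaque IgG has a half-life of roughly one to three weeks. Our 35 days cover about two to five half-lives, so stopping production entirely would leave about a third or less. We retain two thirds, which fits short-lived antibody-secreting cells fading as antigen drops while long-lived plasma cells carry on.

Could the drugs themselves suppress antibody production? They would need to cut output by roughly 35 to 50 percent. These agents target viral reverse transcriptase and integrase, and are not appreciably immunosuppressive at such doses, so that is unlikely. Tenofovir can injure renal tubules, but that would not remove much IgG.

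We might also be seeing infection-driven polyclonal IgG subsiding. That could contribute, although a one-third fall in total IgG within five weeks would be large. Measuring total IgG and antibodies to the earlier VSV vector in the same plasma would size that contribution, and we would expect both to change much less.

We can therefore reasonably conclude that these peptide antibodies decline with viral suppression, most likely because antigenic stimulation has fallen. Peptides that survive the adjusted tests are candidate markers of viral burden. They respond slowly and modestly compared with viral RNA, and two time points in five animals cannot establish quantitative tracking. For that, we would need serial antibody measurements alongside the weekly loads, ideally through rebound.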